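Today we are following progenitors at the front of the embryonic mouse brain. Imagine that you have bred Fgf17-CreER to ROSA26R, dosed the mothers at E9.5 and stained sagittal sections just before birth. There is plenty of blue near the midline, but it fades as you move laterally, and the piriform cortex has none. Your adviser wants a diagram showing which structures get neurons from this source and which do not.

Each blue neuron is the product of two events. Cre removed a stop cassette in its ancestor, and days later the neuron was still making beta-galactosidase. Lose either event and a true descendant looks like any unrelated cell. That is why you cannot yet cross the piriform cortex off your diagram.

Start with the first event, because with the right driver this reporter stains most neurons of the adult forebrain. Look at the progenitors shortly after induction. Did many recombine, and did they do so before making the neurons you care about? Try tamoxifen a day earlier and a day later, since one day can change a map greatly.

Then consider the second. In Fgf17-CreER and Fgf8-CreER lineages, ROSA26R seems to leave some neurons unmarked even at E18.5. Nobody knows why, the evidence is only qualitative, and labs do not all agree, so find out in your own animals. Set up a parallel cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ with identical dosing, age and section planes. It will not show progenitors, but piriform label unique to it would suggest that ROSA26R missed descendants. Until then, mark that area "none detected under these conditions."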